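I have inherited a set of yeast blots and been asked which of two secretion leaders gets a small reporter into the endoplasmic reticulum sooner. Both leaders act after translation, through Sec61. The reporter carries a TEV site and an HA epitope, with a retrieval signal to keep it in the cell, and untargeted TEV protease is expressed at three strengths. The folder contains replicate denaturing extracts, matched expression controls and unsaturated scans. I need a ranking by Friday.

I will quantify the share of reporter that escaped cutting, because on this route it should track entry speed.

Before relying on that, I should ask whether the protease could follow the reporter inside. I would worry if the destination were the peroxisome, where folded cargo can bring partners along and TEV protease probably goes on cutting after arrival. Equal bands could then hide unequal import, and I would need images showing where the untagged fragment stayed. But Sec61 threads an unfolded chain, which cannot keep hold of a folded protease. My protease has no leader of its own either. The existing scans will do.

For each lane, I will add up all forms not cut by TEV, including any glycosylated or leader-processed bands, and divide by total HA signal. Calling that fraction p, I get k_import/k_cut = p/(1 − p). I will compare leaders at the same protease strength, choosing one with clear cut and uncut bands. The higher value wins, and if the replicates cannot separate them, I will report a tie.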